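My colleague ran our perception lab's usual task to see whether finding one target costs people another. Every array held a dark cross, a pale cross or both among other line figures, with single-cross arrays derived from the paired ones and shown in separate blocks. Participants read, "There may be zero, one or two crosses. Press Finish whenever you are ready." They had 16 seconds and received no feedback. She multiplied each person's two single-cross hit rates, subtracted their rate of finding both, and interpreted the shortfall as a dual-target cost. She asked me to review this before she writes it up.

Her analysis is appropriate, and she can go ahead.

This kind of score becomes inflated when people working without feedback are assured of at least one target. They then refuse to give up before their first find, but stop readily after it. Single-target accuracy climbs, dual-target accuracy hardly moves, and the gap between prediction and performance widens.

Her participants were told that there might be zero crosses and that they could finish whenever they were ready, so that assurance was absent. It does not matter that every array actually contained a cross. Without feedback, an array with an overlooked pale cross simply looks empty. She needs no correction and no new data collection.

The write-up can follow the ordinary steps.

1. Describe the matching. Each paired array supplied two single-cross versions, shown in separate blocks, so the conditions share their layouts.
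2. For each participant, take the proportion of dark-only arrays with a hit, the proportion of pale-only arrays with a hit, and the proportion of paired arrays with both crosses found.
3. Multiply the first two proportions to obtain the accuracy expected under independent detection, and subtract the third. This is the subsequent search miss score she has already calculated.
4. Average the scores across participants and give a confidence interval. A reliably positive mean shows that both crosses were found less often than independence predicts.
5. Summarize total search time for single-cross hits and misses as a routine description of stopping, entering timeouts as 16 seconds.
6. Quote the instruction, and tabulate single-target and dual-target accuracy separately so that readers comparing studies can see which component differs.

Like any such estimate, hers belongs to the expectations under which people searched. Her reading of the shortfall as a dual-target cost in this task stands.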